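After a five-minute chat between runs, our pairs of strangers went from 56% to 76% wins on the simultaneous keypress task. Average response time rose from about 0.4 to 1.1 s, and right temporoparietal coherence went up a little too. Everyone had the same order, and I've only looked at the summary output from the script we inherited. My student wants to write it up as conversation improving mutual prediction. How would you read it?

I'd suspect the scoring rule first. This task commonly counts a win when the gap between presses is below (RT1 + RT2)/8. If your script does that, slowing from 0.4 to 1.1 s widened the window from about 100 to 275 ms, which could explain the whole gain. Find that line, then compare raw gaps in milliseconds and rescore both runs with a fixed 100 ms window. If the gain disappears, they won more without getting any closer.

If the gaps really shrank, there are three candidates:

- They may have agreed on a strategy, such as counting a beat before pressing, which would also explain the slowing. Check any chat recordings or ask participants, and look for an abrupt RT jump at the start of run two.
- Practice may have helped, since the chat always preceded the second run. See whether gaps were already narrowing during run one.
- They may predict each other better. In that case, partners' detrended RTs should covary more after the chat, beating trials shuffled within each pair.

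The coherence rise can't settle this, because slower responses change trial timing and the shared hemodynamic response. Compare it with pseudo-pairs from each run.

For now, your student can say that pairs slowed down and won more in the second run. Crediting conversation needs a silent-break control group, ideally with a fixed window and task talk prohibited. Even then, two people reacting as fast as possible can win without coordinating. How often varies between samples, so check whether pseudo-pairs from your fast first run also win about 56%. If so, narrow the window smoothly for fast presses and tell players that responding quickly makes the task harder, without revealing the formula.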